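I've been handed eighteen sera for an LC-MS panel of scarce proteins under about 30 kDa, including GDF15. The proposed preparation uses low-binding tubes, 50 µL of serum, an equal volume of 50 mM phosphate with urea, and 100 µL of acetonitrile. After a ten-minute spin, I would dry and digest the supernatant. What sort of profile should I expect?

The preparation sorts material into keep and discard by a property that the targets may share with the contaminants. Wherever those overlap, totals fall, and the mixture tilts toward whichever members escape the cut. I remember this from sequencing surveys of food bacteria. Throwing out reads from a gene related to the intended marker undercounts the species that mostly yield that gene, and flatters the others.

My cut is precipitation. Panel members that come down readily would look rare or missing beside those that stay dissolved, and I might report a ranking of solubility as a ranking of abundance.

Two particular facts make me pessimistic. This mixture is only 50% acetonitrile, so considerable albumin will remain. And phosphate, for no established reason, makes small proteins insoluble at lower percentages, so going higher would cost me targets. The useful window, about 60–65%, depends on diluting with water.

I'll substitute 50 µL of pure water and use 150 µL of acetonitrile, which provides partial denaturation without urea. On spare serum, I'll bracket that percentage and immunoblot the targets in pellet and supernatant, since a gel free of albumin wouldn't show whether I had kept them.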